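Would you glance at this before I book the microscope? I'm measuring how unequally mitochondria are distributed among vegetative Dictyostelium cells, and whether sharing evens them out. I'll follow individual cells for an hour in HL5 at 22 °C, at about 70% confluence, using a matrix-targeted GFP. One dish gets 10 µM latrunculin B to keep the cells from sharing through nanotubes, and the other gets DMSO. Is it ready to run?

Not until the no-sharing dish is changed. You're treating a drug against a polymer as though it were a switch for a route between cells. That depends on the route needing the polymer in your particular organism. If it can be maintained in another way, the supposedly isolated cells stay connected, however convincingly poisoned they look.

Latrunculin often suppresses mammalian nanotubes, but in Dictyostelium your dose increases them roughly 25-fold, possibly with microtubules as their support. Expect over a third of the cells to be connected, and expect mitochondria inside tubes. Your comparison would be between a sparsely connected population and a heavily connected one, with the labels reversed. If the treated cells evened out just as well or better, you would wrongly rule out tubes as the explanation.

Use 50 µM cytochalasin D for that dish and leave it in throughout. Latrunculin A isn't a substitute, as tubes form in it at 5 µM. Keep your latrunculin B dish as proof that you can see tubes, and add one with both drugs, where cytochalasin should still abolish them. With 20 mM cytochalasin and 10 mM latrunculin stocks, bring all four dishes to 0.35% DMSO. Take live z-stacks at 0.2–0.5 µm spacing, and confirm that both cytochalasin dishes are essentially tube-free across about 1,000 cells each before you compare distributions.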